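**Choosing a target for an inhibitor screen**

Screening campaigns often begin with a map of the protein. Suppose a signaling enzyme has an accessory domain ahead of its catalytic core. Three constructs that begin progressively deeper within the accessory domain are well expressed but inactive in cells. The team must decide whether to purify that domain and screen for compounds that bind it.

The decision should wait until the core has been tested alone. A partly deleted domain can disable an otherwise competent enzyme, so activity lost with short deletions may return with a complete one. Good expression does not rule this out.

Predict where the accessory domain ends, start several constructs around that point, and compare their activity with full-length and null controls. Even modest, reproducible activity shows that the domain is not essential in this assay, weakening the rationale for the screen. Consistent failure of abundant, folded cores strengthens it.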